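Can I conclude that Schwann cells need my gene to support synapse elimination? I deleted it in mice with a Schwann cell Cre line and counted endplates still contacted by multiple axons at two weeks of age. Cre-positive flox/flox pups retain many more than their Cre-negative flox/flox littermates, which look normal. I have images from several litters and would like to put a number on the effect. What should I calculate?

**Best answer:** You first need pups carrying Cre without the floxed allele. Your groups differ in both the deletion and the Cre transgene, so Cre itself, its insertion site or linked variants could be delaying elimination. Healthy Cre-negative littermates cannot exclude that.

The equivalent problem in flies can account for most of an apparent effect. The glial driver repo-GAL4, with no effector, can leave half or more of pupal neuromuscular junctions undismantled. Evidence for that is narrow and does not predict your mouse line, so check directly.

Start the Cre-only breeding now, ahead of any other tissues. Collect all three genotypes concurrently, matching background, age and Cre copy number. Take the proportion of multiply innervated endplates in mutants and subtract whichever control proportion is higher. Your confidence interval should account for endplates sharing a pup and pups sharing a litter.

If Cre-only pups look normal, your original comparison stands. If they approach the mutants, backcross or switch lines, because extra mice cannot create room above a high baseline. Finally, check for general developmental delay and seek agreement from an independent Cre line.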